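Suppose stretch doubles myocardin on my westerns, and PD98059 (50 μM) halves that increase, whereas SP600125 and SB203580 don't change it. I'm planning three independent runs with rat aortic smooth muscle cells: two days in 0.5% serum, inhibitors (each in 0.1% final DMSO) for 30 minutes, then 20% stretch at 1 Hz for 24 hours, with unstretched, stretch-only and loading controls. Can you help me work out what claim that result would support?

If stretch takes myocardin from 1 to 2 and PD98059 brings it to about 1.5, part of the response is sensitive to that drug. PD98059 blocks MEK activation, which points to the MEK-ERK pathway.

Your stretch-only cells apparently get no DMSO, so could the solvent explain the drop? It would have to halve the response on its own. But the SP600125 and SB203580 groups get the same 0.1% DMSO for the same time and respond fully. Both drugs would have to cancel a solvent effect almost exactly, which is implausible, especially at a concentration these cells usually tolerate well. The reduction can be attributed to PD98059.

The remaining increase could reflect either incomplete MEK inhibition or another pathway, so halving the response doesn't mean ERK carries exactly half of it. The other two inhibitors give no indication that JNK or p38 is needed under these conditions. Normalize each lane to its loading control, express it relative to that run's unstretched cells, and compare PD98059 directly with stretch alone across the three runs.

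If the reduction is consistent, you could claim: "Cyclic stretch (20%, 1 Hz, 24 hours) roughly doubles myocardin protein in rat aortic smooth muscle cells. This increase is halved by PD98059 but unchanged by SP600125 or SB203580, supporting a contribution from MEK-ERK signaling."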